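Sample preparation can manufacture an absence, because whatever is held least firmly tends to leave during processing. Plant microscopists, for instance, use detergent to admit antibodies into preserved leaf cells. It can also flush out ARP2/3, a protein complex that organises the cell's skeleton, probably because ordinary fixative grips it poorly. Crosslink the complex beforehand and it remains to be seen.

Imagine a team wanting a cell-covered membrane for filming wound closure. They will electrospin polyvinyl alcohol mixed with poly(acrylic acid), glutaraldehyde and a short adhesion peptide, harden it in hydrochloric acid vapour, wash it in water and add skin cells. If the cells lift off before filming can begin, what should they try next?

Once again, a specimen is set and then bathed, and setting the framework need not secure its contents. Acid curing stands in for the fixative, water for the detergent, and peptide for the vanishing complex. The washed membrane grips cells no better than the bare polymer, and the team might discard a sound design.

The leaf suggests intervening early, but cannot supply the recipe. For these fibres the answer is caustic soda, and nobody has shown that it works by crosslinking or established another explanation. The team should put fresh, dry, cured membranes straight into 1 M sodium hydroxide for 12 hours at room temperature. Washing comes second, using culture medium until the excess alkali is gone.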